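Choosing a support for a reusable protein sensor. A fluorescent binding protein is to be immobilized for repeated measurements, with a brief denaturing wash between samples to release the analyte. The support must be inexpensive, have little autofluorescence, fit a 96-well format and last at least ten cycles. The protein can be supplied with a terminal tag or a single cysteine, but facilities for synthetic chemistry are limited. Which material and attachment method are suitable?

I would use iodoacetyl-activated crosslinked agarose, such as SulfoLink, in a 96-well filter plate, and attach the protein through its single cysteine. The thioether bond survives acid and guanidine, agarose has little autofluorescence, and 10 to 20 µL of resin per well keeps costs low without any synthesis. Agarose is also nearly uncharged, which helps because a charged support may stick to oppositely charged residues around the emptied binding site and block rebinding.

Place the cysteine on a flexible terminal linker, away from the binding site. Reduce with TCEP, desalt, and couple about 1 mg of protein per mL of resin in 50 mM Tris, 5 mM EDTA, pH 8.5, for an hour in the dark. Block with 50 mM cysteine, then wash with denaturant to remove uncoupled protein. Use black plates, keep the beads wet, and normalize each well to its initial signal because bead loading varies.

Maleimide-activated black plates are easier to handle and suit signals bright enough for a monolayer, although they cost more per well and hold much less protein. NHS-activated agarose is a good fallback if cysteine coupling fails, but random attachment can reduce activity. Avoid His-tag capture, which leaks during harsh washes.

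Refolding will probably limit lifetime more than the linkage does. Run ten cycles on a few wells first, trying 0.1 M glycine at pH 2.5 and 6 M guanidine separately, and keep the mildest wash that restores both blank and response.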